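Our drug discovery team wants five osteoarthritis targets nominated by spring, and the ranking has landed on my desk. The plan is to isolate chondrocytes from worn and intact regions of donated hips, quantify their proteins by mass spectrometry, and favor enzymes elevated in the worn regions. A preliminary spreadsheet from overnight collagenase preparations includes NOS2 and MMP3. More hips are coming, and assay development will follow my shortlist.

My ranking is useful only if those abundances existed in the hip. Living chondrocytes can induce both NOS2 and MMP3 during isolation. I cannot assume that this cancels between regions, since worn and intact tissue might respond differently. Nor would a brief digest with cycloheximide settle matters, because unstable candidates would keep decaying without being replaced.

The shortlist must therefore rest on cartilage fixed before the cells are released. I will request that fragments go straight from dissection into 0.1% paraformaldehyde at 4°C for 2 hours. A PBS wash, 1 hour in 0.1% pronase and overnight incubation in 0.1% type I collagenase follow, with both enzymes at 37°C. We should still recover cells and measure around 7,000 proteins, which leaves plenty to rank.

I will also have portions from several hips fixed after digestion, to flag candidates that isolation inflates. Until then, the spreadsheet is provisional. Any surface target will need confirmation in tissue sections, as fixation does not guarantee protection from the proteases.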